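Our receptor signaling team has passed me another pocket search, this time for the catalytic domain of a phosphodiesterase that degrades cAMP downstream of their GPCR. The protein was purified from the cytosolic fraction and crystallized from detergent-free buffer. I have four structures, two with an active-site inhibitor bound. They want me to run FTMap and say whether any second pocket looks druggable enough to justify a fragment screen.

Can I read the cluster counts in the normal way? The 16-cluster criterion becomes misleading for allosteric pockets in a GPCR's seven-helix domain. Real sites there often score lower, probably in part because orthosteric and lipid sites take up probes, and I would shortlist by top-three rank using both FTMap and FTSite. This construct, however, came from the cytosol and needs no detergent. It is a soluble protein, the kind for which the criterion was established, and its place downstream of a receptor has no bearing on the mapping. I'll use the standard analysis.

1. I'll take the catalytic domain from each structure, remove waters, inhibitors and crystallization additives, and complete any unfinished side chains. I'll check how the catalytic metal ions are handled and treat them consistently.
2. I'll run FTMap on all four models, since side-chain and loop movements can change a pocket's score.
3. I'll tabulate each hot spot's location and cluster count. A pocket whose main hot spot has at least 16 clusters will qualify as potentially druggable.
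4. Around each qualifying hot spot, I'll look for nearby secondary spots into which a fragment could grow, and inspect whether the cavity has room for a drug-sized molecule.
5. I'll superimpose the inhibitors. That will confirm whether the mapping finds the known site and help me distinguish a separate pocket from an extension of the active site.
6. I'll record which conformations support each remaining pocket, and check that it was not created by cutting the domain out of the full-length enzyme.

If a separate pocket meets the criterion, I'll recommend the fragment screen as the experimental test. If none does, I'll report that these structures show no convincingly druggable second site. I have no reason here to promote a weak hot spot just because it comes second or third.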